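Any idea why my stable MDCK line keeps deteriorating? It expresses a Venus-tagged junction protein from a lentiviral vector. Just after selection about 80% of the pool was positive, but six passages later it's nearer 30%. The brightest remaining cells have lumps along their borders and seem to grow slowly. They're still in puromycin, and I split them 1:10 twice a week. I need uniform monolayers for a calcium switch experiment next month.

Most likely the fusion is harmful at high levels, so low expressers and negative cells are taking over. The lumps and slow growth both point to overexpression, and 1:10 splits quickly reward faster growers. Puromycin won't prevent this if resistance has its own promoter, because cells can silence the fusion and survive.

I'd thaw the earliest vial and sort for dim to moderate Venus, excluding the brightest fifth or so. If you have no vial, sort the current pool. Collect a bulk population for next month and put single cells into two 96-well plates as backup, since clones take three to four weeks. Keep those with smooth borders and normal growth, freeze plenty immediately, and use them within about five passages. Without a sorter, use limiting dilution and screen by eye.

Promoter silencing is the next candidate, especially with CMV, and may be happening too. Treat a spare well overnight with 2 to 5 mM sodium butyrate. If many negative cells light up, silencing is contributing, and an EF1α or PGK promoter should hold up better. Also put parental cells in your puromycin. They should die within three or four days, and if they don't, use fresh drug and redo the kill curve.

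Check whether your Venus carries the monomerizing A206K mutation, since its weak dimerization can encourage clumping at membranes. If the sorted cells drift again, remake the line with mVenus under doxycycline control, transducing so that under 30% are positive, and induce only for the experiment. I'd start that cloning now if it's easy.

Before the calcium switch, plate at confluence, allow three to four days to mature, and compare ZO-1 staining or electrical resistance with parental cells, because excess junction protein can alter reassembly. If time runs short and you don't need live imaging, staining the endogenous protein in parental cells at fixed times will still give you a time course.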